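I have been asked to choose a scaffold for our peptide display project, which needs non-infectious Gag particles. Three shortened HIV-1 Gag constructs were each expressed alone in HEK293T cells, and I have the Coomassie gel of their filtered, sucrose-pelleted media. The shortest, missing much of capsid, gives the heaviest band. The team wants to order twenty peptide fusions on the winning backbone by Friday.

All twenty fusions depend on the backbone making shells, and this gel cannot tell me that. Gag that fails to assemble can still give a Coomassie-visible pellet, probably because aggregates leave on membrane fragments that pass the filter. The heaviest band might belong to a useless scaffold.

Before ordering, I'll repeat the transfections independently, with full-length Gag and empty vector alongside, and fix cells at about 48 hours for thin-section electron microscopy. Full-length Gag should show dense spheres roughly 100 nm across. A candidate stays in if it makes spherical buds and free particles. If it shows only broad membrane patches, I'll image its pellet for particles the sections missed, and drop it if there are none.

Only then will I rank the survivors by 100 × (candidate pellet/lysate) / (full-length pellet/lysate), using one detection method throughout. Evidence on how often bands mislead is thin, so each backbone needs its own check. Friday's message will be that the shortest construct is released in pelletable form and the order awaits imaging.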